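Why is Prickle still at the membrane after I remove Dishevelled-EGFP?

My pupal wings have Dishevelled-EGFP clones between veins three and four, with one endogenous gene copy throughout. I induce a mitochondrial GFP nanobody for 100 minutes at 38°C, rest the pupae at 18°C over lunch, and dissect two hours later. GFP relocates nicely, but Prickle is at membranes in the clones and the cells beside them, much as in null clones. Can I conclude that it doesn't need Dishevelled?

Fix a new batch straight after the heat shock, then hourly. Sudden trapping can release Prickle despite endogenous Dishevelled, yet Prickle can regain membranes within an hour, so your lunch break could hide the event. Check whether yours is patchy and unpolarized. Null clones may have adapted and cannot settle this.

Also measure cytoplasmic Prickle cell by cell away from both clone edges. Release can travel distally into untagged cells, so take your reference where the signal reaches baseline. Run heat-only and nanobody-without-target wings alongside.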